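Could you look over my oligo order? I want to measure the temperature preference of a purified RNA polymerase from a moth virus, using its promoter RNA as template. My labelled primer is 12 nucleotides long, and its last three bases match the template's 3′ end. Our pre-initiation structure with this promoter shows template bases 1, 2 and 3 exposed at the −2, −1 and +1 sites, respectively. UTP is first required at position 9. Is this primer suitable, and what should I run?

Order it as designed. Short overlaps can cause trouble when a polymerase holds the template rigidly and the primer pairs beyond the base at +1, the incoming nucleotide site. The NTP matching that base may then outcompete the primer. Your structure puts base 3 at +1, and your primer ends opposite it, so there is no overshoot to correct.

Assemble the enzyme with promoter RNA, add primer, and start with all four NTPs. Include controls lacking enzyme and lacking NTPs, and resolve the products on a denaturing gel beside RNA markers.

Confirm the register in a reaction without UTP. Copying should stop after position 8. Adding that position to the primer length and subtracting the overlap gives 12 + 8 − 3 = 17 nucleotides. Faint, slightly longer bands can reflect misincorporation.

Then run replicate time courses with the full mix at each temperature, equilibrating the solutions first and keeping the pH constant. Plot the initial rate of extension against temperature.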